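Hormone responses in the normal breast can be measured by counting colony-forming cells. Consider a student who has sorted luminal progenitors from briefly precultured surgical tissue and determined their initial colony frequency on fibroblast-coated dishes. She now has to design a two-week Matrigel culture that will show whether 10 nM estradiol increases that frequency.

A stimulus is hard to detect when the control is already stimulated. Carrying irradiated fibroblasts over into the gels creates this problem, since they enrich for progenitors themselves. A hormone that would roughly double frequency may then add only around a tenth.

The student should therefore culture progenitors alone, at 50,000 per 50 µL of growth factor-reduced Matrigel, a density that sustains them. Everything should be free of phenol red. The first week's medium contains 100 µg/mL bovine pituitary extract. The second week's replaces it with vehicle or estradiol, with or without 500 nM fulvestrant. All gels are then dissociated and assayed on feeders, and frequency is calculated as colonies per epithelial cell plated.

Responsiveness is judged in steroid-deprived spare gels from PGR, GREB1, H19 and ESR1 at 24 hours, with treatment day seven a useful addition. Although PGR normally increases, unchanged PGR and TFF1 are insufficient grounds for rejection.

Findings are sparse and vary among laboratories, so she should verify that her cells survive and her vehicle frequency remains near input.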